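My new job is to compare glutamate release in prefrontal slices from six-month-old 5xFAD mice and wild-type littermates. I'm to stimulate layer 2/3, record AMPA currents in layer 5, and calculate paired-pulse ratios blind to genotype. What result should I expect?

I'll be comparing two sources through detectors that may also differ. A ratio cancels a fixed difference in sensitivity, but not a difference in how sensitivity changes between readings.

If amyloid leaves receptors desensitized at rest, the first pulse may cost them less, inflating the ratio. That could conceal increased release or exaggerate a decrease. It's an unreplicated hippocampal idea, and results on desensitization vary between labs, so cortex needs its own check.

Release can fall in 5xFAD mice, so I tentatively expect a higher ratio. But low oligomer doses can raise release while higher ones lower it, and equal ratios wouldn't establish equal release. I'll let FM1-43 unloading decide, since it doesn't rely on receptors. In support, I'll record both genotypes in 100 µM cyclothiazide to block desensitization, matching solvent and exposure, and measure the drug's own effect against untreated slices held equally long.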